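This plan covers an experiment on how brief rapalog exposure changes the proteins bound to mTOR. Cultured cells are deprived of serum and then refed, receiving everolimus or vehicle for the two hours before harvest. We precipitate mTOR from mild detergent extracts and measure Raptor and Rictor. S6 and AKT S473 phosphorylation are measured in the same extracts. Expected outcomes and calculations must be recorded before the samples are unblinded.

We expect both partners to fall below vehicle, even if phospho-AKT holds steady. Everolimus is acutely selective for mTORC1 signaling, but precipitation measures which associations survive extraction, and Rictor recovery can drop while signaling continues.

Rictor will therefore be an endpoint and never a reference. For each partner, we will calculate (partner/mTOR with drug) ÷ (partner/mTOR with vehicle) across at least four matched biological replicates. Values below one will indicate reduced recoverable association, with kinase output judged separately. This expectation rests on limited cell and buffer conditions, so we will check it by reciprocal precipitation.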